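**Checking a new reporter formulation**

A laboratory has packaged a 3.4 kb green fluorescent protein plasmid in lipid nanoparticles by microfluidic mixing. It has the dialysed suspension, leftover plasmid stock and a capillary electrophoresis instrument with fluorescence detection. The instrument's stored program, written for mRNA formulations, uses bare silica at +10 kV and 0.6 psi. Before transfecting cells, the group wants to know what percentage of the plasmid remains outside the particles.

The stored program does not transfer to plasmid. Dye apparently enters intact particles, which then migrate with free DNA. Integrating the overlap exaggerates free plasmid, while the lack of a separate peak can be mistaken for complete encapsulation.

**Suppress electroosmotic flow and reverse the polarity.** Rinse a 50 µm capillary (40 cm, 30 cm to the detector) with dynamic neutral coating for one minute, omitting NaOH. Fill with 25 mM Tris, pH 8.0, containing 1:10,000 SYBR Green. Add 10% by volume of 1:100 dye to the sample and inject at 1 psi for 10 seconds. Run at −10 kV with 0.6 psi forward pressure (excitation 488 nm, detection 520 nm). Free DNA should arrive around 2–3 minutes and particles around 4–7.5.

Confirm that both a plasmid spike and propanol disruption enlarge the early peak. Because packaged DNA stains weakly, calibrate intact and fully disrupted aliquots against matrix-matched standards. After dilution correction, percent free = 100 × free concentration / total concentration. Supporting evidence is limited, so check recovery, linearity and detection limits.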